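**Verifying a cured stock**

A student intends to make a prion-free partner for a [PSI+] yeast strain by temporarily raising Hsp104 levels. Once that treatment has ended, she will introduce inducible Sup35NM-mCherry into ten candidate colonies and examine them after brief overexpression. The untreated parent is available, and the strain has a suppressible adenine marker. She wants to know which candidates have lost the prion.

Most people would begin by keeping the candidates whose red fluorescence is uniform. Yet uncured cells usually look uniform with Sup35NM-mCherry as well. The fusion retains prion activity while failing to display existing aggregates, and neither deleting PEP4 or PRB1 nor adding MG132 rescues it.

The candidates should be examined with Sup35NM-GFP. Induce them together with the untreated parent and an established [psi-][pin-] relative, and count the proportion of cells with foci in each. A diffuse candidate is informative only when the parent is clearly punctate. Any other tag must first reveal foci in that parent about as often as GFP does, and remain diffuse in the negative.

Include a [psi-][PIN+] relative too. A cured candidate that retains [PIN+] can form fresh rings or dots during overexpression, and so appear uncured.

Finally, test the adenine marker in uninduced cells. Cured candidates should lack suppression, whereas the parent should lose it after three passages on 4 mM guanidine hydrochloride. Freeze uninduced cultures of the candidates that are negative by both GFP and the marker.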